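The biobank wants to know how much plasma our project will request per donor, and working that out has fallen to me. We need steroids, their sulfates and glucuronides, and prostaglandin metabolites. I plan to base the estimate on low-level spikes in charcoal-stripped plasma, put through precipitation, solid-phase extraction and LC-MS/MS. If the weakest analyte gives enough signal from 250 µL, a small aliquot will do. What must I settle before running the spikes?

The volume I request depends on recovery, so the preparation comes first. With spiked, stripped plasma, the familiar phosphoric acid pretreatment pushes recovery down, while a brief proteinase K digest lifts it above plain precipitation. An acid-based estimate could have me asking for more plasma than we need.

I'll therefore leave acid out. After mixing internal standards into 250 µL, I'll add 5 µL proteinase K at 20 mg/mL and 5 µL calcium chloride at 0.25 M, then shake at 37 °C for 15 minutes. Precipitation follows, with 125 µL of 0.1 M zinc sulfate and 250 µL cold methanol. After spinning, 375 µL supernatant plus 225 µL water goes onto HLB at roughly 25% methanol.

For the calculation I need the weakest analyte's own signal, since a class average could hide it. Whether digestion also helps the donors' endogenous hormones is unsettled, so I'll describe the figure as an estimate from spikes. I'll run the digested series and base the request on that analyte, allowing enough for one repeat extraction.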